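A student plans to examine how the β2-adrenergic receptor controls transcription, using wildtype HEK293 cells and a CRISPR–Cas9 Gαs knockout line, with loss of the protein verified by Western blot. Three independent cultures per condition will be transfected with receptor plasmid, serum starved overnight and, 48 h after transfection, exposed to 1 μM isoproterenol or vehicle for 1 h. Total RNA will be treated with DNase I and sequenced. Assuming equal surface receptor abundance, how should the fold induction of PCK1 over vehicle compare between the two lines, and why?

Isoproterenol drives the β2-adrenergic receptor to activate Gαs, adenylyl cyclase and protein kinase A, which phosphorylates CREB. PCK1 has a cAMP-responsive promoter, and one hour is enough for its transcript to accumulate. Without Gαs this chain breaks at the first step, and Gαi or arrestin signalling is unlikely to substitute.

The knockout line could carry off-target edits or clonal changes. These might shift basal expression or response size, but reversing the prediction would require a new route from receptor to PCK1, which is improbable. Restoring Gαs would confirm the attribution.

The handling could also contribute. Transfected receptor has some constitutive activity that may raise wildtype baseline cAMP, although rarely enough to exhaust the response to a full agonist. Serum starvation may raise basal PCK1 by withdrawing insulin-like signals, but it is shared by the vehicle controls and cannot restore receptor coupling. DNase acts after lysis and does not affect induction.

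PCK1 should therefore be strongly induced in wildtype cells, probably severalfold or more, and remain near onefold in the knockout. Equal surface receptor cannot compensate for losing the G protein that connects it to cAMP and CREB.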